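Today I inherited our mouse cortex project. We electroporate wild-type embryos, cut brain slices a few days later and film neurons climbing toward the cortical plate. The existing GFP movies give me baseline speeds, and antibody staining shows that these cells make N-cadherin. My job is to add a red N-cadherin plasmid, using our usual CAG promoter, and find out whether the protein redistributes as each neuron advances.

I should build the reporter without EC2–EC4 and with mCherry replacing its cytoplasmic tail. In order, it will contain the signal peptide, prodomain, EC1, EC5, transmembrane segment, the few charged residues that follow, and mCherry. The idea is to let it accompany the neuron's own N-cadherin through weak contacts within the same membrane.

My instinct was to tag the whole protein, but an excess can stall neurons. My next thought was to remove adhesion and save the tail for accurate targeting. That would imitate a dominant negative, probably tying up catenins. I could spend weeks filming nicely polarized cells that my own plasmid had immobilized.

The design rests on limited work in zebrafish granule cells, and the harm from retaining the tail in this exact deletion is an inference. Also, tolerance after brief induction does not guarantee tolerance under CAG. I will compare the reddest neurons with reporter-negative neighbors for departure, speed, direction and contacts, using attachment to radial glia in place of chain formation. A dominant negative will show whether I can detect disruption. If bright cells lag, I will try induction near migration onset.

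Next I will test colocalization and co-immunoprecipitation with GFP-tagged full-length N-cadherin in separate samples. A membrane counterstain will help me avoid counting Golgi or vesicles as surface clusters.

For analysis, I will cut each cell outline into front, middle and rear thirds and divide each intensity by their sum, scoring rest and elongation separately. If clusters seem to travel, I will swap in a photoconvertible tag, mark a small patch and watch a whole step. Fish granule cells take roughly 45–60 minutes, but our GFP movies should set my timing.

This construct cannot rescue a knockout, report in cells lacking N-cadherin or directly reveal tail-dependent regulation. If we need exact native proportions, I will tag the endogenous gene.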